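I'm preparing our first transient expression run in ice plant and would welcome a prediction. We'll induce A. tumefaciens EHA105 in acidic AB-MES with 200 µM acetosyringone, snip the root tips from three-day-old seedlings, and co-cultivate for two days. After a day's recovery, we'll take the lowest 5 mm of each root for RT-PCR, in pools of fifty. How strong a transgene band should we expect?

What catches my eye is that the position of the cut has also decided the position of the sample. Those are separate choices. Damage can make delivery more frequent across a whole plant without making the damaged part receptive. One untested suggestion is that substances leaking from a wound stimulate Agrobacterium, which then succeeds wherever cells are susceptible.

Which cells those are has to be learned by looking. Under your conditions, about 85% of seedlings express a GUS reporter, mostly in the cotyledons, occasionally in the hypocotyl, and not detectably in the root. So I would expect a faint band or none from your segments, even from a run that has worked well. You could easily blame the induction and spend weeks adjusting it.

Take the cotyledons instead. Go on snipping, since only about two thirds of intact seedlings express. At the end of recovery, cut off the cotyledon pairs, blot them and freeze them straight away, after weighing spares to check that fifty pairs will fit your column. Roughly three quarters of the pairs should contain expressing cells, although that doesn't fix the band's brightness, as the fraction of cells may be far smaller. Run reference, no-RT and plasmid controls, and confirm the organ by staining some whole seedlings with intron-containing GUS.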